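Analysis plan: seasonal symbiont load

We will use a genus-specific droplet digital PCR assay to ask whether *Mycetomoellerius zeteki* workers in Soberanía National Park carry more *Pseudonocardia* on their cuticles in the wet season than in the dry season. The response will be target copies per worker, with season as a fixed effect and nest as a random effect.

Each season, newly emerged workers and foragers will be preserved at excavation, because captive workers can carry plate bacteria not found in the wild. Chest plates and guts will be dissected, then assayed and sequenced separately, with blanks and no culturing. Wild *M. zeteki* can hold *Pseudonocardia* in the gut, and the assay cannot distinguish gut from surface forms, so whole-worker counts could show a seasonal change that is entirely internal. Only field plate counts will enter the model. If these do not exceed the blanks, we will report no detectable plate population.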